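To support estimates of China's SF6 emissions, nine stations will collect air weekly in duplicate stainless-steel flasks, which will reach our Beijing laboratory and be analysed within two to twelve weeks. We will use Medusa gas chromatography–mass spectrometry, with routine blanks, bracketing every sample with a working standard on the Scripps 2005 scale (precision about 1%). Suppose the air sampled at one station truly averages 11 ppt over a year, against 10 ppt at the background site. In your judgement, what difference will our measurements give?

Your measurements should give a difference of about 1 ppt, with the station roughly 10% above background.

Storage for up to twelve weeks would matter only if the flasks gained or lost SF6, and erasing the difference would take a change of about 10% at one site relative to the other. SF6 is exceptionally inert, barely soluble in water and has very little tendency to adsorb to stainless steel, so it is stable in sealed flasks for much longer than this. Both sites also share the same flask type and analysis, and duplicates would expose an occasional leak.

A precision of 1% is about 0.1 ppt per measurement, already a tenth of the signal. With around 52 sampling dates per site, the random analytical error on the annual difference falls to roughly 0.02 ppt, although which air masses you happen to sample will add some scatter. Bracketing corrects instrument drift, and the common scale removes calibration offsets between sites. The method will comfortably resolve 11 ppt against 10 ppt.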